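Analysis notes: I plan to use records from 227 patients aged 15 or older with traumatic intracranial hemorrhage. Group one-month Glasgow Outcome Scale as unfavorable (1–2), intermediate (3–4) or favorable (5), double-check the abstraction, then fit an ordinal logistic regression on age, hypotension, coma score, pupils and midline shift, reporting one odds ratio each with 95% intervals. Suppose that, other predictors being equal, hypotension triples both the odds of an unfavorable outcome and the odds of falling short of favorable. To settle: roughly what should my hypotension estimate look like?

An ordinal logistic model with three categories describes two splits: unfavorable versus everything better, and unfavorable or intermediate versus favorable. Each split has its own intercept, but the two share one coefficient per predictor.

If the final estimate were misleading despite perfectly checked abstraction, the step to revisit would be that shared coefficient, since checking records cannot reveal unequal effects at the two boundaries. Odds ratios of six at one boundary and one at the other, for example, would be blended into a figure describing neither. Here, however, hypotension triples the odds at both boundaries, which is exactly what the model assumes. Another predictor, such as pupil response, could violate the assumption, but the violation would have to be substantial, and that predictor closely associated with hypotension, to move this estimate much. Nothing given suggests that.

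Accurate records could also yield an unstable estimate if very few patients were hypotensive, especially if all fell into one extreme category. As a rough illustration, 30 to 50 hypotensive patients among 227 would give an adjusted standard error of about 0.35 to 0.45 on the log scale, against a true coefficient of ln 3, or 1.10. That makes the estimate imprecise but usable, with only slight small-sample bias away from the null.

The hypotension estimate should therefore be a common adjusted odds ratio of about 3 for a worse outcome, with a 95% interval of very roughly 1.4 to 6.5 under those assumed counts. A point estimate of 2 or 4.5 would be ordinary sampling variation. If the software models the odds of a better outcome, the same result will appear as about 0.33. A single odds ratio is an appropriate summary of this effect.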